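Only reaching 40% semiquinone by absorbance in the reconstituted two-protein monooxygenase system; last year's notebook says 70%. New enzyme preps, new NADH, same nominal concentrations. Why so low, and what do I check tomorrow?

My first bet is that the new reagents differ from their nominal concentrations, either because the NADH has degraded or because the enzymes contain less flavin or active protein. Oxygen is next, followed by a difference in timing or calculation.

Start by making fresh NADH and measuring it at 340 nm (6.22 mM⁻¹ cm⁻¹). An A260/A340 ratio much above 2.3 suggests degradation. Then measure the flavin released from a denatured aliquot of each flavoprotein, using 11.3 mM⁻¹ cm⁻¹ at 450 nm for FAD or about 12.5 at 445 nm for FMN. If you divide by total protein, 60% occupancy alone turns 70% semiquinone into 42%. If occupancy is low, incubate with excess flavin on ice and desalt.

The most informative experiment is an anaerobic titration, adding NADH in steps of about 0.1 to 0.2 equivalents per flavin and letting each spectrum settle. If the 450 nm band stays strong, or recovers between additions, suspect oxygen consuming your reductant. Degas longer, check the seals, and add glucose, glucose oxidase and catalase. Leave out substrate unless last year's run included it. If the radical peaks and then falls as the flavin bleaches, you are overshooting to hydroquinone and need less NADH. If it climbs slowly, suspect a weak reductase, and compare its cytochrome c reduction rate with any old value or try doubling the amount.

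Should any of last year's protein survive, swap in one component at a time, which is the quickest way to identify a bad prep. Also match the old pH, salt, temperature and reading time, and recalculate both years' spectra with the same extinction coefficient and baseline.

If everything checks out and you still get 40%, get an EPR spin count. The partner protein can alter the radical's spectrum, and anionic semiquinone is largely missed near 580 nm. Agreement with EPR would justify using 40% for these preps, since the old figure could be the wrong one.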